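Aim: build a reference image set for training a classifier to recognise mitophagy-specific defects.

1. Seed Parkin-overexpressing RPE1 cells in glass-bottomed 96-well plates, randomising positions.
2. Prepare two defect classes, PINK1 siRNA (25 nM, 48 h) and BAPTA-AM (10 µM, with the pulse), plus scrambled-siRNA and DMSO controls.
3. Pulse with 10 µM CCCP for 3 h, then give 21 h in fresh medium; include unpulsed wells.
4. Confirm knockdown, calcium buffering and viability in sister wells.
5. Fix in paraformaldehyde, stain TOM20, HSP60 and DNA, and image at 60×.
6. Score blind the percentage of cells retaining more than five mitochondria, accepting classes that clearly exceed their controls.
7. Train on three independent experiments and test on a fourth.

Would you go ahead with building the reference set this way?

A mitochondrion has to pass several stages before it disappears from these images. It depolarises, accumulates PINK1, recruits Parkin, becomes enclosed in an autophagosome and is digested in a lysosome. A block anywhere along that route leaves mitochondria to be counted, but only the early recognition steps are particular to mitophagy.

I first wonder whether the stain could vanish while the organelle remains. Parkin drives proteasomal loss of TOM20, but the matrix marker HSP60 covers that possibility. Mitochondria might also recover or regrow after CCCP washout. That would narrow the difference between classes, yet pulsed controls would reveal it, and the acceptance rule would reject a poor separation. Unpulsed wells and viability checks reasonably address baseline abnormalities and selective cell death.

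Then I ask where each treatment stops the process. PINK1 knockdown prevents damaged mitochondria from being marked while largely sparing general autophagy, so it fits the label. BAPTA-AM becomes trapped in cells after ester cleavage and buffers calcium broadly. Calcium supports autophagosome formation and lysosomal fusion, so mitochondria could persist because the cell's shared disposal machinery is impaired. Even if calcium also contributes to a mitochondrial step, that would not make the treatment selective.

None of the checks separates these explanations. Calcium buffering could be confirmed, viability could be good and retention could clearly exceed the DMSO control, all with a general autophagy block. The classifier would then learn that phenotype as mitophagy-specific, and the fourth experiment would appear to validate it because it carries the same mistaken label.

I would build the set with two changes. First, I would remove BAPTA-AM from the specific classes and treat it as a candidate nonspecific comparator. Second, I would admit a class as specific, including PINK1 siRNA, only if sister wells retain starvation-induced LC3 flux, measured with and without bafilomycin. I am fairly confident that the original labels risk misleading the classifier, though less sure how strongly this dose inhibits general autophagy.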